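A baseline with activity of its own distorts everything measured against it. Consider a chemical that releases nitric oxide, tested on brain sections. You let some go stale in light and air and call that your negative control. But the stale solution can nearly shut down receptor signalling, probably through decomposition products. Beside it, a real inhibition by fresh solution could vanish or look like stimulation. You would find out only by including sections that received neither. Now try a surgical example.

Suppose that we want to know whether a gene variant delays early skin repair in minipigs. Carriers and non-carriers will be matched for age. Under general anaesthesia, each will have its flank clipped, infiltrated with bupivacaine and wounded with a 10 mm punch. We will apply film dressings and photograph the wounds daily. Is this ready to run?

Notice that every wound, reference wounds included, sits in drugged skin. We like to say that a shared treatment cancels, but that requires it to affect both groups equally. If it takes away an advantage that only one group has, the two converge. Our infiltrated non-carriers correspond to the sections in stale solution: we call them normal without having looked. If they are slowed, we may declare the variant harmless.

In mice, bupivacaine at the wound can impede closure for days and erase a real difference between genotypes, with no change in the day healing finishes. Not every laboratory sees this, and for pigs we have only grounds to check.

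So amend the plan. Randomise both genotypes to bupivacaine or saline, and arrange other pain relief for all with the vet. Compare the early genotype gaps, counting animals as your replicates. Until you have the saline result, matching curves cannot clear the variant.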